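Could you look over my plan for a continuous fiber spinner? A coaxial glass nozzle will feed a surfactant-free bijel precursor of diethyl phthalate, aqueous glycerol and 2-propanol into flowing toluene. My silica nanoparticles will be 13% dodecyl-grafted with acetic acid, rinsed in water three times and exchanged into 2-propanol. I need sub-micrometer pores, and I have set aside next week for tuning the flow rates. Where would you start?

Bring the rinsed particles to pH 8 with 0.1 M NaOH while they are still in water, and only then exchange them into 2-propanol. Three rinses leave them around pH 3, which gives pores up to about 10 µm, some ten times wider than after adjustment. Extra negative charge on the particles is the likeliest reason, though I would change my mind if a sodium salt refined the pores equally well while leaving the charge unchanged. Dried-film contact angles hardly register the adjustment. Set the pH before you spend any time on flow rates.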